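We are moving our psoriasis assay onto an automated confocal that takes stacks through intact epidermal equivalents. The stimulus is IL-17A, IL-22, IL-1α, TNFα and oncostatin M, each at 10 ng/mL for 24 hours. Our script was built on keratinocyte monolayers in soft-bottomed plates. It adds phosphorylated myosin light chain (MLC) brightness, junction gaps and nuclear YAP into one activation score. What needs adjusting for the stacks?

Split the score into three readouts, because the myosin term is likely to change sign. Your stimulus raises phospho-MLC in a single cell layer, including on soft substrates, but can reduce it in stratified tissue over the same day. Junction gaps and nuclear YAP increase in both settings and do not imply myosin activation. Adding all three could let real responses cancel.

Rebuild the analysis in this order.

1. Segment untreated stacks by layer. Phospho-Ser19 MLC should be mainly cytoplasmic and basal, whereas phospho-Thr18/Ser19 MLC should trace spinous and granular borders.
2. Allow the script to detect losses. Those borders depend on junctions and apparently on differentiation, both of which the cytokines impair, so anticipate dimmer signals and interrupted outlines. The causal link is unproven.
3. Compute (treated mean − background)/(control mean − background) for the full epidermis and then each layer, accounting for signal loss with depth. Score border continuity too. Normalize monolayers to their own controls.
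4. Image E-cadherin, β-catenin and keratin 10, adding a 48-hour plate to capture junctional protein loss.
5. Report YAP as the background-corrected nuclear mean divided by the corrected mean of neighboring cytoplasm.
6. Use inhibitors to distinguish junction changes from motor changes. Blebbistatin and Y-27632 make poor rescue controls because they break junctions and raise nuclear YAP in monolayers. KD025 at 20 μM can protect junctions and restrain YAP with little change in tissue diphosphorylated MLC, though it may act beyond ROCK2.
7. Verify stimulation through IL-8, CCL20 or IL-36γ induction and brighter phospho-MLC in accompanying monolayer wells.

Set thresholds from independent pilot cultures, as there is no established fold change. The reversal rests largely on immunostaining of one immortalized line, so confirm it in sections of your own equivalents, and avoid labeling any of these outputs as force.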